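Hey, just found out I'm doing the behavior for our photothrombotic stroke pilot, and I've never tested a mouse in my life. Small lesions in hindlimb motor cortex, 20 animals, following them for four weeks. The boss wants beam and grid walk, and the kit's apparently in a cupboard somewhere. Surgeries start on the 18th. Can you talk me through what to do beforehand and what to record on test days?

Dig out the kit now, because you need trained mice and baselines before the 18th. You want beams about 12, 8 and 6 mm wide, a dark goal box, a raised grid with roughly 12 mm openings, padding and a camera. Check you're on the animal protocol, and get someone to teach you handling on spare mice.

Start about ten days out with three days of gentle handling. Then train for three days, with three crossings daily over 80 cm, wide beam first. Give them one practice session on the grid, and record two baselines on both tasks.

I'd test on days 3, 7, 14, 21 and 28. Don't miss day 3, since small lesions can recover quickly. Keep the time and task order constant, allow 30 minutes to settle, and clean between mice. Film three crossings per beam from the side opposite the lesion and five minutes on the grid from below. Budget a full day for 20 mice.

For each beam, record slips, steps, crossing time and falls, and mark every trial as walk, crawl (belly dragging or limbs clasping the sides) or fail. Report the proportion walked, since an impaired mouse can sometimes crawl across in a normal time. That varies between models, so compare your own crawled and walked times on the same beam. For the grid, record steps through the openings as a percentage of total steps. Score each paw separately, with the hindpaw opposite the lesion as your main result, and log body weight. Have someone code the videos so you score blind, and check a practice clip first to make sure you can actually see the hindpaws and belly.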